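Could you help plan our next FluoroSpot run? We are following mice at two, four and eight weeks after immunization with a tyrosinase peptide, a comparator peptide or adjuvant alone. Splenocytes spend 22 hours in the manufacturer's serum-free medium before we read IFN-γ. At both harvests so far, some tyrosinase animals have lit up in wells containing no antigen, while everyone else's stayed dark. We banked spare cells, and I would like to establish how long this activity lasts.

Most people would add later harvests and plot the decay. That curve could merely track cells that respond to your culture medium. Proprietary formulations can stimulate cells from a single immunization group, or only some of its members, leaving neighboring wells dark.

First, prepare RPMI with 2 mM glutamine, 0.1 mM nonessential amino acids and the usual sodium pyruvate and penicillin-streptomycin. A 22-hour splenocyte assay can run without serum, albumin or a replacement, so add none.

Next, plate banked cells from all three groups in both this and the manufacturer's medium. Repeating the original condition controls for thawing. Start at 400,000 cells per well, with no peptide or 20 µg/mL irrelevant or matching peptide, diluted in the corresponding medium.

Then compare each animal's background and its matching-peptide count minus background. Background confined to the manufacturer's medium, with recall preserved in RPMI, means the whole time course belongs in RPMI. Background in both makes activity in vivo more plausible without proving it. This advice rests on limited ELISPOT experience, so confirm viability and a positive control on your fluorescent plates.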